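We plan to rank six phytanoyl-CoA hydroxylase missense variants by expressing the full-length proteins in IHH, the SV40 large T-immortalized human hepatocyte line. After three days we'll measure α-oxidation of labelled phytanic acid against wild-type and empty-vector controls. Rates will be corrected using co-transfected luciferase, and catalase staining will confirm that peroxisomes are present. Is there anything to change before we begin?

Uneven transfection is what most reviewers would query, and your luciferase correction addresses it. Less obviously, you are relying on the host to deliver your protein to its workplace. If delivery fails, good and bad versions look alike, and showing that the destination exists won't expose the problem.

The hydroxylase carries a PTS2 signal, which is read by PEX7, whereas catalase takes the PTS1 route. IHH cells have no detectable PEX7. Even your wild-type enzyme would be stranded in the cytosol, leaving low rates throughout and no meaningful ranking, while the catalase images looked fine.

Move to another host. Unless your stock tests otherwise, assume that IHH cannot support normal α-oxidation or plasmalogen synthesis. Adding PEX7 restores import, but metabolic recovery hasn't been established, so I wouldn't rely on that shortcut. Use HepG2 or control skin fibroblasts, knocking out the endogenous hydroxylase so that it doesn't mask your variants. Verify PTS2 import in those cells by looking for punctate thiolase or PTS2-GFP beside catalase, and rank the variants only once wild-type enzyme clearly raises α-oxidation above empty vector.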